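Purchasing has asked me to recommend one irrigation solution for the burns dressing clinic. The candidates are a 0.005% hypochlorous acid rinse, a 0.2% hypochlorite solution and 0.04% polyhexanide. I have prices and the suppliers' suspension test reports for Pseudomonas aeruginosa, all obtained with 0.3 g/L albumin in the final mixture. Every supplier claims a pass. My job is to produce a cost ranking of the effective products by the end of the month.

I cannot rank on price until I know which products belong on the list. So little albumin leaves chlorine largely available, whereas peptides in exudate are likely to use it up. The weakest rinse could lose essentially all activity. I would expect the other two mainly to slow down.

Requesting dirty-condition reports would not settle this. Albumin plus red cells can suppress chlorine more than exudate of similar protein content does.

I will request a retest with the inoculum made up in peptone broth (casein peptone 15 g/L, soy peptone 5 g/L, salt 5 g/L, pH 7.2). One part inoculum stands for two minutes with one part 3 g/L bovine albumin before receiving eight parts product. Each candidate then faces 2 g/L peptone and 0.3 g/L albumin. I need survivor counts after neutralization at 1, 5 and 15 minutes, with clean and dirty controls.

Only products that work within the clinic's soaking time will be costed. This approximation of acute exudate has little validation, so I will seek a check in real wound fluid before we sign.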